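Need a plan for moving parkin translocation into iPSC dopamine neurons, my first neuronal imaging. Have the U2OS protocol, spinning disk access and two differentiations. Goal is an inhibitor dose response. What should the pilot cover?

The pilot should establish whether you get a usable translocation window in healthy neurons, where recruitment is usually slower and weaker than in U2OS. Spend the first differentiation on that and save the second for the dose response.

Plate around 50,000 cells per well in 96-well imaging plates coated with polyornithine and laminin. Endogenous parkin is hard to image, so add low-dose lentiviral tagged parkin a week beforehand. Use gentle half-medium changes, as neurons peel easily.

Compare vehicle, 10 µM CCCP and antimycin plus oligomycin at 1 µM each, at 2, 4 and 8 hours in triplicate. Try both normal and antioxidant-free B27, since antioxidants can blunt recruitment. Include your top inhibitor dose with and without stress, and confirm depolarisation with TMRM in spare wells.

Fix, stain for TH and TOM20, and take short stacks at 60x. Score mitochondrial parkin in about 100 TH-positive cell bodies per well, alongside survival. Also stain untransduced wells for phospho-Ser65 ubiquitin, your best fallback if translocation is weak, particularly for a PINK1 inhibitor.

Inspect the controls before reusing the U2OS score. If parkin gathers into one or two large puncta, measure punctum-to-cytoplasm intensity and total punctum area per cell, and report the fraction without puncta. An inhibitor can shrink and dim these clusters without changing their number. Check that a submaximal stress gives an intermediate value.

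Take the earliest condition that separates clearly from vehicle, then run eight threefold inhibitor dilutions in triplicate, with an hour's pretreatment, matched DMSO and neurons of the same age. One differentiation gives a provisional IC50, so find the range in U2OS first.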